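When does a familiar marker stop telling you what a cell is?

In reprogramming, researchers try to turn rat fat stromal cells into oligodendrocytes, which make myelin. Several standard oligodendrocyte markers are already present in the starting cells. Unless untreated cells are examined too, cells that never changed are scored as successes.

In immunology, helper T cells with both CD25 and CD127 are usually classed as conventional, as most are in blood. In breast tumours they can resemble regulatory cells, possibly because they are converting. Keeping the blood definition exaggerates how many clones the two lineages share.

Each rule has travelled to a place containing cells it was never tested against.

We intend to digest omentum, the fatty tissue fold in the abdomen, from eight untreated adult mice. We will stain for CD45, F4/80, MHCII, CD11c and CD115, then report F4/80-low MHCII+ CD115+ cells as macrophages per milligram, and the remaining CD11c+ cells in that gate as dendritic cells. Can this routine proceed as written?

| Case | Rule | Also selected |
|---|---|---|
| Reprogramming | Oligodendrocyte markers | Unconverted cells |
| Tumour | CD25 with CD127 | Regulatory-like cells |
| Omentum | CD115 | Possibly dendritic cells |

If the last row holds, macrophages will be overcounted at the expense of dendritic cells. Unlike the culture, this tissue offers no starting population as a control, so identity needs another test.

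Run a pilot first. In resting peritoneal lavage, CD115+ CD11c+ cells comprise RELMα+ macrophages and RELMα− apparent dendritic cells, which CD64 and CD206 cannot cleanly separate. That is only a lead for omentum. Check that CD115 survives digestion, then fix, permeabilise and stain for RELMα against a fluorescence-minus-one control. Adopt the split if the positive cells depend on CCR2, which monocytes need, and the negative cells on Flt3L, which dendritic cells need. Until then, report bounds by assigning all double positives to each lineage in turn.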